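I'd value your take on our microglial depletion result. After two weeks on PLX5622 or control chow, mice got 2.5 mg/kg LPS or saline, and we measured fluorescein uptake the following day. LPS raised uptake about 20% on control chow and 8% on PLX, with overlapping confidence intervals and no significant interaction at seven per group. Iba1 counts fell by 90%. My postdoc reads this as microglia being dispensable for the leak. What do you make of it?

I'd call it inconclusive. Your estimates suggest depletion removed about 60% of the leak, but the data can't distinguish that from no effect. Calling microglia dispensable would require an interaction confidence interval narrow enough to exclude meaningful protection, and seven per group is unlikely to deliver that with only a 20% leak.

1. Calculate that interval from your existing data. If it spans both no protection and complete protection, that should settle the discussion.
2. Compare absolute uptake in the two saline groups, since a higher PLX baseline could shrink the percentage rise. Normalize to plasma fluorescein if you can, because LPS can slow its clearance.
3. Pilot a stronger leak before repeating. I'd repeat the dose rather than raise it, since a single injection may give little leak until it nears lethal levels. In C57BL/6 mice, with approval, try 2 mg/kg intraperitoneally one hour after lights-off on two consecutive days, measuring 24 hours after the second dose. Results vary between labs, so confirm the leak in a small cohort. Another option is 3 mg/kg at 0, 6 and 24 hours, collecting at 28 hours. Either way, check that depleted mice tolerate it.
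4. Power the repeat for the interaction, using the smallest protection you'd care about. Detecting a halving takes roughly eight times as many mice per group as detecting the LPS effect itself.

The 90% Iba1 loss shows good depletion, but PLX5622 also affects perivascular and some peripheral macrophages, so save plasma for cytokines to check whether any protection reflects weaker systemic inflammation.

For now, I'd write that the increase was numerically smaller after depletion, but the experiment could not resolve a microglial contribution.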